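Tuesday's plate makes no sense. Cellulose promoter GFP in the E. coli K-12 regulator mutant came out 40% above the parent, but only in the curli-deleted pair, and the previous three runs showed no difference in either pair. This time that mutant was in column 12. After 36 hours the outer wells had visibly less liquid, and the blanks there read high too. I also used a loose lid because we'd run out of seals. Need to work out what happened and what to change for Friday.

This is almost certainly an edge effect from evaporation. The mutant was in column 12 under a loose lid, the outer wells lost liquid, and even their blanks read high. Drying concentrates the medium and changes growth and osmolarity, which cellulose regulation responds to. The three earlier runs showing no difference still stand, and one badly placed strain is no reason to suspect a curli interaction.

I can check this today from the raw data by plotting GFP and OD separately by position. Subtracting edge blanks from edge wells will show how much of the 40% was simply background, and if I have kinetic reads, a gap that grows along with the blank drift supports drying. Any leftover difference won't mean much, because blank subtraction can't undo altered growth. I'll record Tuesday's run as confounded by position and exclude the plate from the pooled analysis.

For Friday, I'll use only the inner 60 wells and fill the perimeter with 200 µL of sterile water. All four strains will be spread across rows and columns, with three independent cultures each, three wells per culture, and interior medium blanks. Volume, temperature, shaking and gain stay as before.

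I need to order or borrow the same seals as in the first three runs, since a different type would change aeration. Failing that, I'll use a properly fitting lid taped at the sides, with the plate in a box of wet towels if it's incubated outside the reader. Weighing the plate at the start and at 36 hours will show the overall loss, and I'll check that the inner wells are still level and their blanks agree.

If Friday shows no difference, that makes four clean runs and I can move on. Only if the 40% returns in scattered interior wells is it worth restreaking that pair from the freezer, verifying the strains and repeating.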